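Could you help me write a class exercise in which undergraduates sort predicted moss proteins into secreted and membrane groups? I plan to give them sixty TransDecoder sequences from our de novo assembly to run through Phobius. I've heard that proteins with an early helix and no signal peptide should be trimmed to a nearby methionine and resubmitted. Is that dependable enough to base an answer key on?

I would rely on it to nominate candidates, but the key needs more support. With one pass, some predicted proteins resembling secreted families receive an N-terminal helix and no signal peptide, and students would file them under membrane. That occurs in ribbon worm toxin candidates, so look for it in your moss. An overextended start is the chief suspect, although some of the helices might really anchor their proteins. Trimming could therefore move a sequence into the wrong group as well as the right one.

Prepare the key by running Phobius yourself and pulling out the early-helix proteins that lack signal peptides. Delete everything before the methionine nearest each helix, write down the new start and resubmit. Then align several that switch with curated homologs, looking for secreted relatives that begin close to that methionine.

In class, have students report both calls and inspect an alignment. If your check supports the new starts, teach trimming before sorting and key the switched proteins as "putatively secreted." Otherwise, keep those sequences for discussion and grade the rest.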